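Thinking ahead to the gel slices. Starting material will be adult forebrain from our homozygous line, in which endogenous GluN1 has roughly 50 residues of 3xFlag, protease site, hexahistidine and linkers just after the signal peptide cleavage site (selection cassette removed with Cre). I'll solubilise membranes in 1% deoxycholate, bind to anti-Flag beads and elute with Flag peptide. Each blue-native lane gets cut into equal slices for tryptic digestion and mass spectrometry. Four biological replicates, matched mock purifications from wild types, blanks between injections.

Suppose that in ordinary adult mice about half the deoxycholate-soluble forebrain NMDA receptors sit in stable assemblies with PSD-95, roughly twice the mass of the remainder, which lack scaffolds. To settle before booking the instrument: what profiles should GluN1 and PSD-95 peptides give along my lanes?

Let's follow a receptor through the prep. Every GluN1 carries the tag, so could we be purifying abnormal receptors? The insertion sits at the extracellular tip, whereas PSD-95 binds the cytoplasmic GluN2 tails. We keep the endogenous promoter, and our homozygotes reach adulthood although losing GluN1 is lethal. Subtle changes are possible, but erasing either population is unlikely.

Next comes deoxycholate, which can weaken antibody binding and gels or precipitates with acid or divalent cations. We should keep it at pH 8 or above and check the flow-through, but both populations present the same epitopes, so losses should mainly affect yield. Flag peptide elutes gently and runs off with the front. Coomassie can loosen fragile contacts, but is unlikely to dismantle assemblies that withstand 1% deoxycholate. By slicing and digestion, positions are already fixed.

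So we should draw two GluN1 peaks of broadly similar area, at roughly 0.7–0.9 and 1.5 MDa apparent mass, allowing for glycans, detergent and dye. PSD-95 should give one peak, coinciding with the heavier GluN1 peak, with little under the lighter one. Both should be near background in the mocks. Slices of about 2 mm should keep the peaks separate.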